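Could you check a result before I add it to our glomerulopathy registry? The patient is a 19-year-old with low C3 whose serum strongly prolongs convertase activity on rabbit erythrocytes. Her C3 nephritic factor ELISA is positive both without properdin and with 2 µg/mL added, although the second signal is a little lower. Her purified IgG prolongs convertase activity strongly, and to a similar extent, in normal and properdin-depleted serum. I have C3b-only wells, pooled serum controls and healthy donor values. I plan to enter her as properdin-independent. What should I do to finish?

The usual reading is that an antibody detected with and without properdin is independent. Its flaw is that properdin-inhibited antibodies can also stay above the ELISA cutoff at 2 µg/mL, which is below circulating levels, while doing little or nothing in whole serum. That matters when binding is the only evidence, or when stabilization is much weaker with properdin present.

Your patient's IgG stabilizes strongly in both normal and depleted serum, and her own serum is active too. Your reading is therefore right, and you can finish with the routine checks.

1. Confirm that lysis in the pooled serum controls had returned to background at the times you scored. This is typically around 30 and 40 minutes with properdin, and 50 and 60 minutes without it.
2. For each condition, divide her mean lysis at those times by the mean for the matching pooled control from the same run.
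3. Record each ratio beside its own cutoff, which is the healthy donors' mean ratio plus three standard deviations. Look over the donors for outliers, since one reactive donor can inflate a cutoff.
4. Subtract her C3b-only signal from each ELISA reading, and record both corrected values with their properdin concentrations. The small drop is compatible with your assignment, because properdin reduces the binding of independent antibodies too.
5. Enter her as having a properdin-independent C3 nephritic factor, and give comparable stabilization with and without properdin as the basis. List the ELISA as supporting evidence of convertase binding.

You do not need to delay the entry or use more of her sample searching for masked activity. Keep the entry to the laboratory finding, because these assays alone do not establish her prognosis or which treatment would suit her.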